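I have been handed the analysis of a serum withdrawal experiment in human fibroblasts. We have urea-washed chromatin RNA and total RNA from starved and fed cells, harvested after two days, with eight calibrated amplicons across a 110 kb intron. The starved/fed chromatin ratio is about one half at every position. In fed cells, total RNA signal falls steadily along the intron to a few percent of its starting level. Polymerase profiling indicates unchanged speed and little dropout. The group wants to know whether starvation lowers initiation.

A uniform drop ordinarily means that fewer polymerases are starting. Is there any reason to doubt that here?

That reading fails when excised introns stay on chromatin and are degraded slowly from their 5' ends. Their signal is strongest at the 3' end, so it can cancel the nascent gradient and let faster splicing lower every amplicon equally. In that case I would fit both fractions with a lariat term and a retained fraction.

But total RNA already contains every lariat, and our control profile falls almost to nothing. Degradation must therefore far outpace elongation, as is typical of long mammalian introns. Even complete retention would leave the gradient intact.

With that gradient, the 5' signal comes almost entirely from transcripts still being elongated, so faster splicing could not halve it. Speed is unchanged, and two days is ample for intron RNA to reach steady state.

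I will go ahead with the ordinary analysis. I will average the ratios within each biological replicate, calculate an interval across replicates, and report that productive initiation roughly halves.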